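Can a measurement be accurate and still miss the change you care about? In inner-ear hair cells, a calcium dye dims when sound-sensing channels close. The cell's top stays bright, probably because organelles trap dye there, so measuring the whole cell understates the fall.

Likewise, when adults hunt for rewards after a demonstration is hidden, a minority copy every choice, including failures, for unknown reasons. The group score suggests general forgetfulness, although the copiers remember every location. Both totals blur a sharp change in one part.

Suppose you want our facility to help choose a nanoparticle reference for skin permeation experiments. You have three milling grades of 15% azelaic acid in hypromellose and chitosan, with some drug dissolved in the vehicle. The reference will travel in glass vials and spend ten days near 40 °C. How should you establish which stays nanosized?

Most users request dynamic light scattering. However, abundant nanoparticles can hold its reading steady, like the bright cell top, while a few crystals change drastically, like the copiers. Your "nano" reference could then contain micron-sized needles despite acceptable Z-average, polydispersity, zeta potential and redispersibility. Reanalysis is no safeguard, since needles probably settle or escape sampling.

Book the microscope first. Inspect undiluted, redispersed material at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Exclude any grade with needles longer than 2 µm. Give the finest no benefit of the doubt, as it may be the most vulnerable to warmth.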